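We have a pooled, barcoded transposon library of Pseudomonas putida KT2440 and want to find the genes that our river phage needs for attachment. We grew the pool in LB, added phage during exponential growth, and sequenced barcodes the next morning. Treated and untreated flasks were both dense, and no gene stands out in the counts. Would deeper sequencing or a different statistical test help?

Probably neither will help much. An insertion becomes enriched only if the rest of the pool is killed or held back. If cells display little receptor in LB, losing it brings little advantage, and extra reads cannot create that advantage.

Set the library aside and test its parent. Start at 10⁵ CFU/mL, with and without phage at a multiplicity of infection of 1, in LB and in MOPS minimal medium containing 20 mM acetate, calcium and iron. Read optical density for 24 hours at your usual temperature. Divide the area under each infected curve by that of its control, and look for a low ratio with visible clearing.

Then preculture and challenge the library in that medium, at the growth phase you tested. Validate individual hits in it too, since returning to LB could make parent and mutant look alike. Receptor mutants should bind little phage, and complementation should restore adsorption and plaquing.

This approach rests on few phages, and other labs' experience is mixed. Confirm clearing yourself before paying for another run.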